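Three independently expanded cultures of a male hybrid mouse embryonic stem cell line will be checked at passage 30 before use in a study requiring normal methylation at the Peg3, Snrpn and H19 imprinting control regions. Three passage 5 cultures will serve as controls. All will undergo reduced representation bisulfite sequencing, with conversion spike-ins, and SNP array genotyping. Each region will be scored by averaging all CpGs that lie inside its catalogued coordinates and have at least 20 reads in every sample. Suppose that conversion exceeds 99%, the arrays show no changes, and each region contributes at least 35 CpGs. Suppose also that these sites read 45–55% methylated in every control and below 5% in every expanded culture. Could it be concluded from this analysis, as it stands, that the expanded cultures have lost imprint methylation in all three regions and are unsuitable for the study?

An intact imprinting control region is methylated on one parental copy, so it should read near 50%, as every control does. A fall below 5% is far beyond sampling error with at least 35 CpGs, each covered by 20 or more reads. Incomplete bisulfite conversion would make methylation look higher, and the spike-ins exclude it in any case. Unwanted conversion of methylated cytosines is ordinarily much too rare to erase a signal of this size, and has no reason to affect only the expanded cultures.

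Reduced representation sequencing samples only part of each region, and catalogued boundaries can include flanking DNA that is not imprinted. Could the average be describing the wrong sites? The same CpGs are scored in every sample, so shifting coverage cannot create the difference. Those sites also read 45–55% at passage 5, which constitutively unmethylated flanks would not do. The reads have not been assigned to parental alleles, but that matters chiefly when claiming that an intermediate value represents a normal imprint. Below 5% overall, neither copy can retain substantial methylation.

Cultured stem cells can also lose a parental chromosome or replace it with a copy of the other, removing the methylated allele without any demethylation. This deserves attention because all three regions lie on mouse chromosome 7. In a hybrid line, however, the SNP arrays would reveal such a widespread loss of heterozygosity, and they show none. Moreover, Peg3 and Snrpn are methylated maternally and H19 paternally, so losing one parent's chromosome would drive them in opposite directions. Here all three fall together.

Agreement among three independent expansions makes an isolated culture accident unlikely. The regional scores do not show whether the loss is specific to imprints or part of a wider demethylation, but either would violate the study's requirement, so the decision does not depend on the cause.

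The analysis supports the conclusion as it stands, with high confidence. The expanded cultures have lost imprint methylation at all three regions and should not be used for the study.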